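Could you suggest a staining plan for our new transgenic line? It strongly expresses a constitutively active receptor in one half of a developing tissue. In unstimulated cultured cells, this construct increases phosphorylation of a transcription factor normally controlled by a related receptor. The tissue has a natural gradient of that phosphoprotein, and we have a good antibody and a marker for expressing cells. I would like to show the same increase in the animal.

Be ready for a decrease. Excess receptor may occupy a partner that the related receptor needs, and your unstimulated cultures had little signal to lose. Predict surviving endogenous signal and direct output separately, then add them. Look for loss at the gradient's peak and gain at its low end, using the nonexpressing half to verify staining. If signal falls, co-express the shared partner, and include a partner-only control. Recovery, even with overshoot, supports titration without proving it, since extra partner could also strengthen your construct's own activity.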